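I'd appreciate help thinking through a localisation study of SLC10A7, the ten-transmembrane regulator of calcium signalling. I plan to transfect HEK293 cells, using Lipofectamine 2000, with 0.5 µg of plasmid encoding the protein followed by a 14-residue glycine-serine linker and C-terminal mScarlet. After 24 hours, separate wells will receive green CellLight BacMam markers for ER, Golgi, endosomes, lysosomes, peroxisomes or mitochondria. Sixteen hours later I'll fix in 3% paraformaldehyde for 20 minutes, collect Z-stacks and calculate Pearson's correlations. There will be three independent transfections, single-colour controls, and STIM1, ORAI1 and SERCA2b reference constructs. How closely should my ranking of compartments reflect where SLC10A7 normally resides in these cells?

The tag's position is the first thing to consider, because mScarlet adds roughly 26 kDa to a protein of under 40 kDa, and membrane protein tails can carry sorting information. To redirect the protein, it would have to disrupt folding, drive clustering or mask a signal that needs a free C-terminus. However, mScarlet is monomeric, your flexible linker separates it from the helices, and insertion into the ER membrane begins before the tag is translated. SLC10A7 also has no established dependence on a terminal retrieval signal. Diversion to an unrelated organelle is therefore unlikely, and the fusion is a reasonable one to use.

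Your ranking should be a good guide to the broad location. Expect ER and Golgi to lead, with mitochondria and peroxisomes low. Endosomes and lysosomes may score modestly because they crowd around the Golgi. SERCA2b and resting STIM1 will show what an ER pattern scores in your hands, while ORAI1 provides a plasma membrane comparison, which the CellLight panel lacks.

Read the order of the leading compartments more loosely. Pearson's coefficient measures similarity of patterns, so it does not give the fraction of protein in each organelle, and about 40 hours of plasmid expression tends to add ER signal. Analyse individual, moderately expressing cells, check bleed-through with your single-colour controls, and summarise by transfection. If ER and Golgi score similarly, report both.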